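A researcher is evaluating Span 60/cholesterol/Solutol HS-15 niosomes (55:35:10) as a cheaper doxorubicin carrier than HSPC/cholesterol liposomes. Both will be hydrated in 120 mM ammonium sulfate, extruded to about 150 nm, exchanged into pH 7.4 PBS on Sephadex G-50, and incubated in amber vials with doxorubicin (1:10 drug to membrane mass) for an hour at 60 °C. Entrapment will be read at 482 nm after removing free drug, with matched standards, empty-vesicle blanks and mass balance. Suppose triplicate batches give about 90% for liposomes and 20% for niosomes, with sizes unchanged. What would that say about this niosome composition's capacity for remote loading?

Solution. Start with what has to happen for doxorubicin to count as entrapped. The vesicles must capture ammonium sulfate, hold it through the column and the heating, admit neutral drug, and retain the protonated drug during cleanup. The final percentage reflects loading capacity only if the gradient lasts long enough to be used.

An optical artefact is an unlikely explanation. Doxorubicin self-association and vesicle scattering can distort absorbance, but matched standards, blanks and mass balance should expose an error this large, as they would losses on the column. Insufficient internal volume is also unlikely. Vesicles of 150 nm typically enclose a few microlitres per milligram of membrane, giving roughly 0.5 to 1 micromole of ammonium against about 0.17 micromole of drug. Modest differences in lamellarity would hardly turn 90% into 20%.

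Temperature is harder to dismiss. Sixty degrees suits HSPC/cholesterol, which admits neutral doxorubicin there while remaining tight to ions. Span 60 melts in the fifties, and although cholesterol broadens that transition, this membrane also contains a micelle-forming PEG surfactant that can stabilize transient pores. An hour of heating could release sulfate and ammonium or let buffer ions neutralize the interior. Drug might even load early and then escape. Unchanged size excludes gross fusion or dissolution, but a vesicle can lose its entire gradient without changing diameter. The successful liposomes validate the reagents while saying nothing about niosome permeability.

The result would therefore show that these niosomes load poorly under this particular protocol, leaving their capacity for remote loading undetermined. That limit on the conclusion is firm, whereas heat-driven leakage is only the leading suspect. Is there any reason to warm the niosomes at all? The heating step serves the rigid HSPC membrane, and merely reducing it could leave the same leak in place, so the retest should be unheated. Whether drug enters fast enough that way is something only experiments on these vesicles could establish. On the modest evidence available, it does: they load within about an hour at room temperature, and better than at 60 °C. Replacing the outside PBS with pH 9 Tris also tends to roughly double measured entrapment, possibly because more of the drug is uncharged.

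Rejecting the composition now would risk discarding a usable carrier. Exchange the same niosomes into 0.1 M Tris at pH 9.0, load at room temperature alongside a 60 °C portion, and sample at 15, 30 and 60 minutes. Include vesicles with Tris on both sides, since some uptake occurs without a gradient and should not be credited to remote loading.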